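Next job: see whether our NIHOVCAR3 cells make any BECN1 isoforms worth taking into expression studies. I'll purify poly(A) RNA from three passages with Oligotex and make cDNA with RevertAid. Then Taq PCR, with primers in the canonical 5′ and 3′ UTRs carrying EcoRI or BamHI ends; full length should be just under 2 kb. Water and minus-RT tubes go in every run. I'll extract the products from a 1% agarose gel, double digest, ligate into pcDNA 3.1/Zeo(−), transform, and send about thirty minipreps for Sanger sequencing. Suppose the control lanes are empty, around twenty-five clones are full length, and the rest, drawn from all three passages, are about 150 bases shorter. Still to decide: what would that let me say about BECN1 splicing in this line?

I could say that this line makes mainly full-length BECN1 mRNA plus a recurring shorter form, which is a splice variant worth taking forward once its reads show the missing segment bounded by splice sites.

The empty controls argue against contamination and genomic DNA, and recovery from all three passages makes a one-off PCR or cloning accident unlikely. Taq errors are mostly single-base changes and would not explain a repeated loss of 150 bases.

Might the shorter inserts be unrelated cDNAs picked up by the primers? That would matter if I were judging by band size alone, but every clone is being sequenced. An unrelated product would fail to align to BECN1, whereas a variant will match on both sides of one clean gap, so I cannot confuse them.

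The same alignment will show which exon or splice site is involved and whether the reading frame is kept. Five clones in thirty suggests a minor form, though cloning frequency is only a rough guide to abundance. I'll take one mutation-free clone of each form into expression studies.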